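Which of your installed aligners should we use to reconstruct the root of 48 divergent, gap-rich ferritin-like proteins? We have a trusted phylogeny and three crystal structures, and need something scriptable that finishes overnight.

I'd use MAFFT L-INS-i, seeded with an alignment of your three structures, and cross-check it with PRANK. I can't run software or see your installation here, but both are scriptable, available through Bioconda and should finish well within a night.

Align one equivalent chain from each structure with MUSTANG, and check that the four bundle helices and metal ligands are in register. Restore any residues missing from the coordinates, or disordered loops will look like deletions. Then run "mafft --localpair --maxiterate 1000 --seed seed.fasta others.fasta > mafft.fasta", leaving the seed proteins out of others.fasta to avoid duplicates. If long insertions separate the helices, replace --localpair with --genafpair --ep 0 to use E-INS-i.

For the comparison, run "prank -d=all.fasta -t=tree.nwk -o=prank -F -once -showanc", using your rooted tree with branch lengths and matching names. PRANK benefits from your tree, but I wouldn't give it to PAGAN or Clustal Omega for this job. With short deep branches and long tips, even the correct guide tree can worsen their root while improving shallower nodes.

PRANK distinguishes insertions from deletions, so it is less likely to inflate ancestral length, although it can fragment very divergent regions. If it keeps the structural core in register, its loops are credible alternatives, but I'd lean towards MAFFT for the root. MAFFT tends to merge unrelated residues into one column, which usually harms reconstruction less than splitting homologous ones apart. If both misplace the metal ligands, try PROMALS3D or T-Coffee Expresso. BAli-Phy handles alignment uncertainty more fully, but may not converge overnight.

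Reconstruct from each alignment on your fixed topology, re-estimating branch lengths under the best-fitting model. Remove fragments and ragged ends, but keep internal gappy columns and infer their presence or absence with FastML or GRASP. IQ-TREE and codeml treat gaps as missing data, so they need a separate indel step. Include an outgroup if one aligns credibly, because reversible models cannot locate the root, and this makes your target an ordinary internal node.

Before ordering, compare the two root sequences and predict their structures, looking for an intact bundle and a plausible metal site. Disagreement within the helices calls for another look at the alignment, whereas differences confined to loops are best handled by making both versions.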